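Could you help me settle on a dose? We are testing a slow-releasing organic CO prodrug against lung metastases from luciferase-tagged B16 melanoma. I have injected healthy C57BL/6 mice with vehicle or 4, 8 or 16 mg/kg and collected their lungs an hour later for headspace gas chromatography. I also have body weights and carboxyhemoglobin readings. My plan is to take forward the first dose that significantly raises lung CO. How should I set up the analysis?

Each headspace reading combines the lung's own large CO pool with a small, passing contribution from your prodrug. Variation between mice can hide that contribution even at a dose that works, so your rule could push dosing too high.

Use the healthy mice to judge tolerability. Then run a two- to four-week melanoma pilot, starting with about six mice per group and pairing every dose with its CO-depleted product. Image weekly. Commit beforehand to the lowest tolerated dose that meaningfully slows log-signal growth against its control, with a 95% confidence interval excluding zero.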